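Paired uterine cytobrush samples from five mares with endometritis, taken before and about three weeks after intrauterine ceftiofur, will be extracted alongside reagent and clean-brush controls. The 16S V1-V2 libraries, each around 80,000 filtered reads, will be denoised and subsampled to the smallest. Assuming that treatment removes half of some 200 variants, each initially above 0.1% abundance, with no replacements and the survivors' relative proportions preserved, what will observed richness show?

Observed richness counts the variants detected at a common sequencing depth, so it tracks real losses provided that the variants are abundant enough to be sampled. At around 80,000 reads, a variant at 0.1% contributes roughly 80 reads, and modest subsampling leaves it well above the detection limit. After treatment, the survivors take a larger share of the reads and become easier to detect. There is no hidden pool of rare variants in this community to replace those lost, and the reagent and brush controls will identify background sequences for exclusion. Observed richness should therefore fall by about half in each mare, from roughly 200 variants to roughly 100.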